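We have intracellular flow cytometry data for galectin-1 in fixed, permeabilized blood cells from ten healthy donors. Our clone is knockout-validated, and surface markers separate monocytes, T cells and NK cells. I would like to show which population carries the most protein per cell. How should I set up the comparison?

Normally you would compare background-corrected median fluorescence, but even a specific clone can misorder populations if its epitope is less accessible in one lineage. More donors cannot fix that.

Co-stain with a titrated clone against another epitope, using single stains to check competition. For each clone, calculate the ratios between populations within each donor. Accept the ordering when both clones agree in direction and differ little compared with the effect. Otherwise, report clone-specific staining and measure sorted populations by mass spectrometry, rather than averaging the two answers.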